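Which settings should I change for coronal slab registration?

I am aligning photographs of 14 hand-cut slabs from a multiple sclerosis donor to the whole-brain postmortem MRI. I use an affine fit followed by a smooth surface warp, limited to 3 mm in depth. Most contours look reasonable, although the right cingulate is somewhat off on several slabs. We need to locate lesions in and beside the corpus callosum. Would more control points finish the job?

Accepted answer: More points could just bend the wrong anatomy into shape. Your right cingulate may belong at a different MRI level from the left. The likely reason is that one hemisphere slid forward during slicing while the fissure changed width, and your smooth warp cannot make that jump.

Two changes matter most. First, build a 3D mask for either hemisphere and repeat the entire registration for each: rigid search, affine fit, then an in-plane warp on some 32 control points. Second, add a final pass that moves those points in depth and in-plane at the same time. Raise your limit to 7 mm or beyond, since real displacement can be about double what you allow.

Then compute T = wT_left + (1 − w)T_right, easing w from one to zero through the callosum so that lesions there are not split.

Afterwards, look for matching sulci on both sides and a Jacobian without folds. Local size changes near 10% are reasonable. The case for blending rests on visual inspection, so measure errors at vessels or other independently marked features.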